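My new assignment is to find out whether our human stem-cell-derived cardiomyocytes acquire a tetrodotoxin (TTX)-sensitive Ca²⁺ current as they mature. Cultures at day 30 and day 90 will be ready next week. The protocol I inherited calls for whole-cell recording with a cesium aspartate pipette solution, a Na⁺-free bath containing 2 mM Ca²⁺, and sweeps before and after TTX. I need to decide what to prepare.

What else could TTX block here? Na⁺ channels let a little Cs⁺ through, and my pipette would supply plenty. That outward flow would remain in the subtracted trace and could bury a small Ca²⁺ current. I might announce that the current appears with maturation when it was present all along.

So I need an impermeant internal cation, N-methyl-D-glucamine (NMDG⁺). I will mix 150 mM NMDG with 4 mM Mg-ATP and 5 mM EGTA, adjust to pH 7.3 with HCl, and keep osmolality just under the bath's. Neither solution can contain Cs⁺, K⁺ or Na⁺.

At both ages I will hold at −100 mV, test every 5 mV from −90 to −25 mV, and subtract sweeps recorded in at least 10 µM TTX. Then I will compare entire curves in pA/pF, after screening each cell for outward current that suggests incomplete dialysis or drift.

The case for unmasking rests on only a little mouse work. Patching some cells from each culture with Cs⁺ will tell me whether it applies to ours.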